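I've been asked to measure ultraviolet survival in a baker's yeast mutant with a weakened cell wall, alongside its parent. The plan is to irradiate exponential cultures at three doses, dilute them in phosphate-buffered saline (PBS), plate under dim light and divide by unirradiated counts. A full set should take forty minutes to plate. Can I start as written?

I keep returning to those forty minutes outside growth medium. Cells can react to a holding solution quickly, and different genotypes needn't react alike. Saline without serum erases a calcium signalling difference between two astrocyte lines by changing only one of them, probably through loss of lipoproteins.

My wall mutant might similarly be the only strain troubled by the dilution tubes. Its counts would run low, and if irradiated cells were more fragile still, I'd report ultraviolet sensitivity that belonged partly to the buffer.

That's only a suspicion, but trehalose-deficient *Candida albicans* does lose viability in PBS within 20 minutes, apparently by hypoosmotic shock. Untreated controls correct for this only when they lose the same proportion. So first I'll hold both strains, irradiated and not, for forty minutes in PBS, growth medium or 1 M sorbitol, then compare colony counts with those from medium. PBS stays if nothing drops. Otherwise, assuming sorbitol recovers well, I'll use it for every dilution of both strains.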